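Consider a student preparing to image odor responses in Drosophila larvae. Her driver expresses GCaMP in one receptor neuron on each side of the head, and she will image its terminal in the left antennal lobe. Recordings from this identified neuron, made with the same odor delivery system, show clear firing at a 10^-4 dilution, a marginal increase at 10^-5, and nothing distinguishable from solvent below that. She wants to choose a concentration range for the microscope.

She should build the range around the spike threshold and expect little or no calcium response below it.

An electrode null can be a poor guide when dozens of similarly tuned, labeled axons enter the imaged region. Their small responses add on every trial while their independent fluctuations partly cancel. Detectability then approaches d′ = Δr√N/σ, where Δr is the rate increase, σ is the trial-to-trial standard deviation of one cell's rate, and N is the number of axons.

Here the region contains one labeled axon. With N = 1, the expression becomes Δr/σ, exactly what the electrode had to work with. The microscope watches the same neuron and adds optical noise, so ordinary planning applies.

1. Prepare solvent and tenfold dilutions from 10^-6 to 10^-3. This range includes an expected blank, the marginal response and two stronger stimuli.
2. Keep the airflow, pulse length and solvent used for the recordings, since a nominal dilution is comparable only under matching delivery.
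3. Draw one region around the terminal. Subtract background and calculate ΔF/F = (F − F₀)/F₀, where F₀ is the mean fluorescence before the odor.
4. Present each stimulus several times, allowing recovery between pulses. Average within each larva and treat larvae as the replicates.
5. Confirm a response at 10^-3, so that a damaged preparation is not mistaken for an insensitive one.
6. Report the lowest concentration that reliably exceeds solvent, provided responses grow above it. Give confidence intervals for weaker stimuli, since a null only limits how large a response could be.

A flat trace at 10^-6 would agree with the recordings and needs no special explanation. Her microscope time is best spent on repeats near 10^-5, where the outcome is uncertain.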